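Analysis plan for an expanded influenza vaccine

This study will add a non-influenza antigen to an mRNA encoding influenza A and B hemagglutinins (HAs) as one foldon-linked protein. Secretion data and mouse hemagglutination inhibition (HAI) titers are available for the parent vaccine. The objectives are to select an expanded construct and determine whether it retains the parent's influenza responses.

The primary candidate will carry B HA immediately after the signal peptide and the added antigen last. Arrangements will not be treated as equivalent, because an upstream domain can depress responses to B and its neighbor despite foldons and long linkers.

After confirming full-length secretion, we will immunize with candidate and parent concurrently. For every strain, we will report the HAI ratio 2^d and its confidence interval, where d is mean log2 titer for the candidate minus that for the parent. Because supporting evidence is narrow, we will also test the added antigen first, resources permitting.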